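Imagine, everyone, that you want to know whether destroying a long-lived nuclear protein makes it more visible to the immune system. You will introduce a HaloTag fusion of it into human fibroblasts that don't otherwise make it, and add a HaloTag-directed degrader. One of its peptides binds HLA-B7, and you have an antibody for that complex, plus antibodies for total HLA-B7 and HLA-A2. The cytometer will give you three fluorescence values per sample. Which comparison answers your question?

You compare complex staining, degrader against vehicle, after subtracting the signal from antigen-free fibroblasts. Resist dividing by B7. In mouse BMC-2 macrophages, degrading one model antigen pushes up the total of its presenting allotype. That isn't established elsewhere, but if it happens here, dividing would erase part of your effect. So B7 gets its own plot, and it is allowed to rise. Your specificity checks are treated antigen-free cells, the protein without HaloTag, and A2, provided it doesn't bind the peptide. If those stay unchanged and the complex increases, conclude that degradation specifically increased display.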